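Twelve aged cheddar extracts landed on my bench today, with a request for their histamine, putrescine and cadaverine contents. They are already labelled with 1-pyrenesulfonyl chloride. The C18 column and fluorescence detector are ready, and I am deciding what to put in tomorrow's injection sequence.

A mixed standard alone could mislead me. Linear amines give single peaks, but completely labelled histamine can give three, far apart, all with excimer fluorescence and the same doubly labelled mass. That pattern is thinly documented, so I will inject histamine by itself at several levels, plus a blank, and mark every peak that grows. The last may crowd cadaverine's tail and inflate it, so I need a resolution of at least 1.5 there. Then I will sum histamine's areas in standards and cheeses, since any one peak's share might vary.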